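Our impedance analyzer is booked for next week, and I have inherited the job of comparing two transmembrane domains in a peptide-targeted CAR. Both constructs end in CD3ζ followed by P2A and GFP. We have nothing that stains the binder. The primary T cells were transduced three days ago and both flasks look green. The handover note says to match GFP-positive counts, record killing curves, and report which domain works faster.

What would a flat killing curve tell me? It could mean a poor transmembrane domain, or almost no receptor. GFP and CAR become separate proteins, and one construct could accumulate only GFP even though its close relative makes both. Matching green cells would hide that. I do not know how likely it is, so I need a CD3ζ western before calculating doses.

1. On day five, I will measure GFP by flow, then wash and lyse about five million cells per construct. I also need untransduced cells from this donor, plus a known expressing CAR and marker-free versions if we have them.
2. I will load equal protein on a reducing gel and probe the CD3ζ cytoplasmic region, starting near 0.2 µg/mL. GAPDH gets a different antibody species and fluorescence channel because it could overlap a small CAR.
3. I expect endogenous CD3ζ near 16 kDa in every lane. The CAR should appear only in transduced samples, at about 0.11 kDa per residue plus glycosylation. A much heavier band could be uncleaved CAR-GFP.
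4. From unsaturated bands, I will divide CAR by GAPDH and then by the GFP-positive fraction. That gives rough expression per transduced cell, with no validated pass mark.

If the values are comparable, I will dilute the greener culture with untransduced cells until the fractions match, and set effector-to-target ratios from GFP-positive counts. If they differ substantially, I must report any killing comparison as confounded.

The result that changes my plans most is a faint or missing CAR band despite good GFP and endogenous CD3ζ. That is an expression failure, and plating extra cells will not make the test fair. I would sequence the plasmid and try it without the GFP cassette. If expression and function return, I would compare both designs that way, or move both to another format and verify again.

My report will also note that the blot measures total protein, leaving surface display unconfirmed.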